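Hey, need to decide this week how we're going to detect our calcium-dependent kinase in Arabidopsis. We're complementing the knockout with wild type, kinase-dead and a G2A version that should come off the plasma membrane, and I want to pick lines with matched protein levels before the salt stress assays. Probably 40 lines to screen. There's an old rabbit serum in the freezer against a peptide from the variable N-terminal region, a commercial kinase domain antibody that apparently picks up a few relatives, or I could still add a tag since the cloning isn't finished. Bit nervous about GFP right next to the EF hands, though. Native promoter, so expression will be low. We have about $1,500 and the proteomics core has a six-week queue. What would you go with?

I'd add a C-terminal 3xHA tag on a short flexible linker to all three constructs. It is much less likely than GFP to disturb the EF hands and leaves the N terminus free for myristoylation. The commercial antibody risks counting relatives. If the serum's peptide lies near Gly2, myristate could mask the epitope even on a denaturing blot, so apparently matched lines could contain much less G2A than wild type.

1. Budget roughly $500 to $700 for a good monoclonal such as rat 3F10, and use sensitive ECL.
2. Check the constructs transiently in Nicotiana benthamiana while you transform.
3. Grind 15 to 20 selected T2 seedlings per line directly into SDS buffer, since clearing a mild extract can lose membrane-bound kinase and inflate G2A by comparison.
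4. Load 30 to 40 µg, with the knockout and a shared reference on each gel, and normalise to total protein.
5. Keep two or three matched single-locus lines per construct, then recheck the homozygotes with and without salt.

Confirm that tagged wild type rescues the knockout, and transform an untagged version alongside as insurance. Try the old serum on wild type versus knockout too, since a specific band would let you compare against endogenous levels. It may be fine, but first check in your Nicotiana extracts that it detects wild type and G2A equally relative to HA. If HA is too faint, try roots or wherever expression is highest, or immunoprecipitate from equal inputs. You don't need the proteomics core.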